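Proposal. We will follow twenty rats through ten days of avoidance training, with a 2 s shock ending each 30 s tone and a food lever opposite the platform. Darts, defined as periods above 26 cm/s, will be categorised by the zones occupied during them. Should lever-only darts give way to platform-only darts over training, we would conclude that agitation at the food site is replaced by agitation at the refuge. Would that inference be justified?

Review. The argument takes the place where something is most intense to be the only place where it occurs. Thresholded records invite this reading, because everything leading up to the peak or following it is absent. If the peak shifts within an otherwise unchanged event, the whole event seems to have moved.

A novice rat might bolt from the lever and then walk to the platform, whereas an experienced one might set off slowly and hurry at the end. That would produce the proposed result although both animals cross the chamber. Their travel would go uncounted, and two kinds of local agitation would be invented to explain it.

The inference needs more than these labels, which may describe only the fastest moments of longer movements. Please categorise every dart a second time, including 1 s of track on each side. Fit a multilevel multinomial model to each set of labels, with an intercept and day slope for each rat, and present the predicted probabilities side by side. Retain the interpretation only if the shift persists in the extended paths and plots show them staying near one site. If they join lever to platform throughout training, report a change in where rats sprint along the route.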